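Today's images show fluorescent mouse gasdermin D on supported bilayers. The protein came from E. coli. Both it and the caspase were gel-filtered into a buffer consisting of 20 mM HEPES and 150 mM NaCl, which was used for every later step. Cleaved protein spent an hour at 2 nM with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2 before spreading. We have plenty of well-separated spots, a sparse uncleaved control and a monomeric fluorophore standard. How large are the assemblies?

A quick answer, obtained by dividing average spot brightness by monomer brightness, would make the assemblies too small and hide their variety. Some tags never fluoresce, so a trimer can look like a dimer.

Before fixing that, ask whether the protein had a fair chance to bind. At nanomolar concentrations, 1 mM DTT, TCEP or 2-mercaptoethanol can greatly reduce the number of gasdermin D spots. Laboratories disagree on how general this is, so when your buffer contains one, check density with and without it. Here, however, both proteins went through gel filtration into HEPES and salt and stayed in that buffer. There is no reductant to remove, and we can size these spots in the ordinary way.

First, record spots per area, correcting for any dilution after incubation. The cleaved sample is well populated and the uncleaved control is sparse, as we expect when binding depends on cleavage.

Second, measure each isolated spot in the earliest frames, before appreciable bleaching, and subtract the local background.

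Third, treat the monomeric standard identically, using the same illumination and exposure. Call its brightness b.

Fourth, fit the brightness distribution with Gaussians centered at b, 2b, 3b and so on. Their relative areas give the fractions of spots with one, two, three or more glowing tags.

Fifth, correct for dark tags. If a fraction f of tags fluoresces, an assembly of n subunits shows k of them with probability C(n,k) × f^k × (1 − f)^(n − k). Solve for the mixture of sizes that reproduces your fitted areas, remembering that wholly dark assemblies are invisible.

Finally, report that mixture together with the density and the incubation concentration. At 2 nM, expect mostly dimers and trimers. Whether they permeabilize membranes is a question for a leakage assay, but these images are suitable for measuring their size.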